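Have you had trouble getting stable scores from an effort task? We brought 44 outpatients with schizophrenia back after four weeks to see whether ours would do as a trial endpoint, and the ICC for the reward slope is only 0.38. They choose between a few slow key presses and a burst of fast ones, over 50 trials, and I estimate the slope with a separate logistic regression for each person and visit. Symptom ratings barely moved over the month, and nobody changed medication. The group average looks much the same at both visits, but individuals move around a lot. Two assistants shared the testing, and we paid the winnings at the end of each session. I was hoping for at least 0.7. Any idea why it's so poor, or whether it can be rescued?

Most likely the slopes are too noisily estimated, a common problem with these tasks. Fifty binary choices carry little information, and people who nearly always pick one option, or switch at a sharp threshold, can produce wild logistic estimates.

Plot visit one against visit two, flag those people, and calculate split-half reliability within each visit. If that is also poor, fit both visits in one hierarchical logistic model, with correlated intercepts and slopes for each person at each visit. Its retest correlation estimates stability with trial noise removed, so it will flatter the scores you would get in a trial.

If each visit is internally reliable, suspect session differences. Check whether people who changed assistant moved more, and whether any tapping calibration shifted, then standardise the instructions and calibration. Add a practice session with a real payout too, since being paid once may change some people's strategy.

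A rescue is possible, but length alone would take roughly 190 trials to reach 0.7, even if trial noise were the whole problem. I'd pilot 80 to 100, with rewards spread around each person's indifference point. Meanwhile, check the proportion of hard choices, overall and at high rewards, which is often steadier and could be your endpoint. If nothing approaches 0.7 in a fresh sample, keep the task as a secondary outcome.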